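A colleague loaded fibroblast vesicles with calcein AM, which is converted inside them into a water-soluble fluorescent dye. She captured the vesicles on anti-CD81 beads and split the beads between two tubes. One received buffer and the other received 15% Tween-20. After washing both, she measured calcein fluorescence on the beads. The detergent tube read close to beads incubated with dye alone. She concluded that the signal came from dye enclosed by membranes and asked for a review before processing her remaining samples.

Her control is appropriate, and she can continue with it.

Tween-20 is misleading as a negative control when an assay captures one surface protein and detects another. Any object bearing both proteins is counted, so breaking a vesicle into pieces can raise the reading, probably because several pieces still qualify. For that kind of assay, about 20 minutes of cooled sonication without detergent is the better-supported control.

Here, however, the readout is soluble calcein. The antibody only holds the vesicles on the beads. Once a membrane opens, the dye escapes and is washed away. A fragment may stay attached through CD81, but it has no enclosed dye to contribute. Loss of fluorescence therefore means what she takes it to mean.

For the remaining samples, she should keep vesicle input and washing identical between tubes and include the dye-only bead blank. She can report the fraction remaining as (detergent − blank)/(buffer − blank), with values near zero supporting membrane enclosure. There is no reason to add sonication.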